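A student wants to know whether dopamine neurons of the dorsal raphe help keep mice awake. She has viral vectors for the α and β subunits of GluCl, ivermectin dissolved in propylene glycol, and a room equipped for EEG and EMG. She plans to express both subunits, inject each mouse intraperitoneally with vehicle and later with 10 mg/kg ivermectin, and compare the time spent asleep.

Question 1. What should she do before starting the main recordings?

She should find a dose that silences the cells without altering sleep in mice lacking a functional channel, beginning at 5 mg/kg. These controls undergo identical surgery but receive only the β subunit. She records them for 24 hours at baseline and at least 48 hours after each candidate dose. A dose fails if it shifts wakefulness, NREM or REM, and it passes only if the confidence intervals exclude changes as large as the effect she seeks. In two-subunit mice, she then verifies silencing on day two by electrophysiology or by c-Fos with a dopamine cell marker.

Question 2. Why could her original plan mislead her, and why not simply use very little drug?

At 10 mg/kg, ivermectin itself can increase waking and reduce both NREM and REM sleep. A vehicle comparison lumps this together with silencing. If her neurons promote waking, the drug could cancel the extra sleep caused by silencing them, or even make them appear to promote sleep. At 2.5 mg/kg, however, even mice with both subunits may show no sleep change. Support for this narrow window is limited, so she must check it for her strain and cells, and again if she changes the route, vehicle or channel variant.

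Question 3. Once a dose passes, how does she measure the neurons' contribution?

Both groups receive vehicle first and ivermectin afterward, at the same circadian time, with four days of recording. She analyzes every day's light and dark phases separately, because an effect may emerge only from day two and only in darkness. Her estimate is (ivermectin − vehicle) in two-subunit mice minus (ivermectin − vehicle) in controls, tested as the group × treatment interaction. If she adds sleep deprivation, she repeats the drug-only control, since sparing ordinary sleep does not guarantee sparing the rebound.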